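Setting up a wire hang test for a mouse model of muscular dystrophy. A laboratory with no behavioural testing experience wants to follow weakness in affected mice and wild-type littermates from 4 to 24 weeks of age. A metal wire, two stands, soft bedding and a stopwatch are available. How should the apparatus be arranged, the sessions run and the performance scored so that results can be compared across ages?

Fix a 2 mm wire taut between the stands, about 55 cm long and 35 cm above soft bedding, with end barriers to prevent escape.

Weigh each mouse, let it grasp the centre with its forepaws, release gently and time until it falls, allowing all four limbs. Give three trials, at least five minutes apart, stopping once it reaches 600 seconds. Repeat deliberate jumps. Familiarise the mice beforehand, then test every two weeks at the same time of day, blind to genotype.

Record the longest hang and multiply it by body weight to allow for growth. Analyse sexes separately and account for repeated measurements. Wild types often reach the limit, so report that proportion too, and treat capped scores as minimums. Keep the wire and rules unchanged throughout.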